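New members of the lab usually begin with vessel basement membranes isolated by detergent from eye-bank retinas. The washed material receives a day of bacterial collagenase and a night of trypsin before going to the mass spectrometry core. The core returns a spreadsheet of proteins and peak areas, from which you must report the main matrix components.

Analyze the entire digest and expect collagen IV near the top.

1. Keep the collagenase supernatant and confirm complete dissolution after trypsin, because discarded material takes its signal with it.
2. Request an ordinary tryptic search. It misses cleaved helical fragments, but collagen IV still gives strong peaks.
3. Divide summed collagen IV area by matrix-only area, because cellular contamination varies. Look for about 13–21%, with α1 roughly double α2. These guides are provisional, so check them against your replicates.
4. If the signal is low, inspect dissolution and peptides from the resistant NC1 domains, because collagenase treatment alone should not make it minor.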